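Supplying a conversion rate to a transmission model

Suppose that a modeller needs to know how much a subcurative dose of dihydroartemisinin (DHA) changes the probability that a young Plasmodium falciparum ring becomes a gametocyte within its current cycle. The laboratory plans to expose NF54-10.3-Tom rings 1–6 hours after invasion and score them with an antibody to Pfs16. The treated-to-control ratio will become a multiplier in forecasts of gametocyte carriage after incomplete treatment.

A multiplier taken straight from the stain would build an unconfirmed increase into every forecast. Under these conditions, the Pfs16-positive fraction goes up, yet gametocytes counted by reporter or Giemsa remain roughly unchanged. The cause is unresolved, and the assays differ in timing, inhibitor, detection and denominator. DHA might, for example, activate some gametocyte genes in cells that develop no further.

Derive the multiplier from gametocyte counts as follows.

1. On day 0, divide the synchronised rings between a drug-free arm and a DHA arm. Use an exposure that most survive, such as 10 nM for three hours, and then wash out the drug.
2. From day 1 onwards, keep both arms in 50 mM N-acetylglucosamine to prevent asexual multiplication.
3. Determine each arm's total parasitaemia on day 1, before any schizonts rupture.
4. Prepare Giemsa smears on day 4 and count gametocytes per red cell.
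5. For each arm, calculate percentage conversion as 100 × day-4 gametocytaemia / day-1 parasitaemia.
6. Divide the treated percentage by the control percentage. Supply both gametocytaemias as well, since a fall in day-1 parasitaemia raises the rate without adding any gametocytes.

Artemisinins can kill immature gametocytes, so a late count can miss cells that converted. Where a model treats conversion and survival separately, an early reporter such as gexp02, read 30–40 hours after invasion, helps distinguish them. It requires a suitable transgenic line, and neither it nor the smear is proven the more accurate. An early reporter also shows no clear increase after such a pulse, which argues against later death as the source of the disagreement.

Conversion in the following cycle can change even when these counts do not, so it needs its own measurement, for which Pfs16 is suitable. For the treated cycle, give the modeller the ratio from day-4 counts, and record any rise seen only by antibody as increased marker positivity with conversion unconfirmed.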